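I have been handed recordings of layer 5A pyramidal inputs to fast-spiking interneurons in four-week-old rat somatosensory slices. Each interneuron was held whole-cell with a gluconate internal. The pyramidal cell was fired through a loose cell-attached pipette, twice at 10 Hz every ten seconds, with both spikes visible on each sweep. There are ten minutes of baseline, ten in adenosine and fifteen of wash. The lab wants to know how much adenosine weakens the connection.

The natural first move is to divide the mean first EPSP in adenosine by its baseline mean. Is there any reason to distrust such an early baseline?

There would be if the pyramidal cell had been recorded whole-cell. At this connection, presynaptic dialysis appears to raise release probability, nearly doubling the EPSP over 20–30 minutes, which could hide an inhibition. But these pyramidal cells were fired from a loose cell-attached pipette, so their cytoplasm never exchanged with an internal. Only the interneuron was opened, and that does not appear to start the growth. I have no reason to demand a half-hour wait, and the baseline can stand.

I will make the routine checks for a flat baseline and for interneuron access resistance staying within 15%. For each pair, percentage inhibition is 100 × (1 − drug mean / baseline mean), using sweeps after the drug effect has settled and including failures. I will also report the failure fraction and mean EPSP2 divided by mean EPSP1 for each period, and use the wash to assess recovery.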